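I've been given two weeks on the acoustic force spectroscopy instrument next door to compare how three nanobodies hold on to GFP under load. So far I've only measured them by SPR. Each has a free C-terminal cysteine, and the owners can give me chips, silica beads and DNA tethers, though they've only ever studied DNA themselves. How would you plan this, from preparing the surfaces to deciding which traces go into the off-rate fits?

I'd anchor each nanobody to the glass by its cysteine, put GFP on the DNA tether, and measure lifetimes at constant force. Spend week one getting one nanobody working, and week two on replicates.

1. Order linkers now and check the DNA ends. You want 1 to 3 kb with biotin at one end and a reactive group, such as DBCO for azide-labeled GFP, at the other. Use one GFP conjugate throughout, ideally labeled at a single site, because pulling geometry affects lifetime.

2. Ask which treatments the reusable chips tolerate. Aminosilanize, then apply NHS-PEG containing 1 to 10% maleimide-PEG-NHS. If silanes are forbidden, adsorb maleimide-activated BSA. Avoid their usual digoxigenin anchor, which may fail before your bond.

3. Reduce the nanobodies gently with TCEP, desalt, and couple at about 0.1 to 1 µM for an hour at pH 7. Quench with cysteine and block with casein.

4. Add GFP-DNA, starting around 10 to 100 pM, then streptavidin silica beads. Dilute until most tethers are single. Omitting nanobody or preblocking with free GFP should nearly eliminate them.

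5. Calibrate each bead from its fluctuations at low drive, since force varies across the chip. Extrapolate using force proportional to voltage squared, and hold temperature constant.

6. Run a ramp first, then choose four or five shared forces giving lifetimes of seconds to minutes. Aim for 50 to 100 events each, across at least two surface preparations. Each pull loads beads outside your view too, so reload between runs.

7. Keep traces with the expected tether length, symmetric motion, a good calibration and single-step release. Fix these rules beforehand, and include survivors as censored observations.

8. Fit lifetimes by maximum likelihood, then fit the Bell model, bootstrapping for errors. Compare within the measured range, since extrapolation needn't match SPR.

Include DNA anchored covalently without the nanobody pair. Its lifetime sets your ceiling, and if a nanobody approaches it, replace biotin-streptavidin with a covalent link.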